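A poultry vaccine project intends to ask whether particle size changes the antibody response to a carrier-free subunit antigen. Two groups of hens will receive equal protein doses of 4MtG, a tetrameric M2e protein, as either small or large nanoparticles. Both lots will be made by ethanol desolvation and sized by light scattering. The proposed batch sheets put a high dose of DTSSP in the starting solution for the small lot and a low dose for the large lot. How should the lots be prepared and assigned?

Those sheets would reverse the intended groups. More DTSSP during desolvation makes 4MtG particles larger, so an antibody response could be credited to the wrong size.

1. Make the small lot without DTSSP in the starting solution, since leaving it out gives smaller particles. Drip four volumes of ethanol into stirred protein at 3.2 mg/mL in DPBS.
2. Collect that lot at 15,000 × g for 15 minutes and sonicate it into DPBS, so that fixation takes place in buffer.
3. Stir with 5 mM DTSSP for one hour at 4 °C to fix it. Stop the reaction with 30 mM Tris-HCl, pH 7.4, for 15 minutes, then pellet and redisperse. Expect about 200 nm.
4. Make the large lot with DTSSP present during ethanol addition. Try raising that dose first, calibrating it against the diameter you need.
5. Assay recovered protein in both lots, because equal starting amounts need not give equal doses.
6. Record each lot's crosslinking schedule, as that also differs between groups, and assign the hens' treatments by measured diameter.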